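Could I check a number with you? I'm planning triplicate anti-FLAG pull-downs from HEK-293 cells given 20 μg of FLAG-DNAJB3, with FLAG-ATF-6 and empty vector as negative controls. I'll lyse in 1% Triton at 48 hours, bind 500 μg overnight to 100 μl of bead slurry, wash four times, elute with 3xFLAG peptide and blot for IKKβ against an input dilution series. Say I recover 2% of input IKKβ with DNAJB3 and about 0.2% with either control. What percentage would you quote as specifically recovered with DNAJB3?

The first thing I'd compare is bait against bead capacity. Your 100 μl of slurry is roughly 50 μl of packed resin, enough for a few tens of micrograms of FLAG protein. Even if DNAJB3 made up 1% of the lysate, you would be offering only 5 μg. The beads are unlikely to saturate, and the bait should greatly outnumber endogenous IKKβ, which is probably present at roughly tens of nanograms. Recovering 2% would give a few hundred picograms to a nanogram, within reach of a good antibody.

The background deserves a closer look, since it is equivalent to only 1 μg of lysate, against 10 μg for the DNAJB3 signal. Your dilution series should bracket both, allowing for the fraction of eluate loaded. Even a twofold error in that faint control band would only move the corrected answer to between 1.6% and 1.9%. ATF-6 may express or solubilise less well than DNAJB3, but its agreement with empty vector suggests that the background comes mainly from the beads, and it would have to be several times higher to alter the picture.

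Timing also matters, because an overnight incubation lets a chaperone gain or lose partners after lysis, while four washes can strip complexes that last only minutes. Those effects could be substantial if you were estimating the fraction of IKKβ bound inside cells. They don't undermine a figure for recovery, which already includes whatever happens during binding, washing and elution.

I'd quote 1.8% of input IKKβ as specifically recovered, which is 2% minus 0.2%, and add that total recovery was about tenfold above either control. Subtract the background within each experiment and report the mean and spread, describing it as co-immunoprecipitation with overexpressed DNAJB3 under these conditions.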